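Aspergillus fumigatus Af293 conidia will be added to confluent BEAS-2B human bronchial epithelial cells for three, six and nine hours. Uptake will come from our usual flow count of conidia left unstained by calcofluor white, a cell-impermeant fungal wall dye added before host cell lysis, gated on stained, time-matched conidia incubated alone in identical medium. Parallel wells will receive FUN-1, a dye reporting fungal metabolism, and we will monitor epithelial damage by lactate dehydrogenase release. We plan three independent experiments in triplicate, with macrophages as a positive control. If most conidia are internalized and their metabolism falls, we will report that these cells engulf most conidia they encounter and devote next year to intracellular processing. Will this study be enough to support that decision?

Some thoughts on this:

What does an unstained conidium actually tell me? It might have been sheltered inside a cell, or it might have been outside and bound little dye. Calcofluor binds wall polysaccharides such as chitin. Resting conidia are small and coated with rodlets and melanin, so they stain much more weakly than swollen ones. Over three to nine hours, conidia alone in medium will swell, begin germinating and brighten.

Does time matching take care of that? Only if conidia develop equally fast with and without epithelium. If the cells delay swelling through contact, secretions or nutrient depletion, external conidia could stay dim, fall below a gate set on brighter controls and be counted as internalized. Those same conidia would show lower metabolism with FUN-1. Inhibition at the surface could therefore produce both hoped-for results with very little engulfment. Macrophages would not expose the error, because they really do engulf conidia and would give the expected answer.

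Could epithelial damage distort the count instead? Leaky membranes would let dye reach internal conidia, lowering apparent uptake. That cannot create a false majority, and lactate dehydrogenase release already monitors it.

Are three experiments too few? They should distinguish a large majority from a small minority if results agree. However, a staining bias would recur in every well, so close agreement would say nothing about whether the conidia were really inside. That needs evidence of location that does not depend on how far the wall has matured.

As designed, the study is not enough to support that claim or next year's commitment. I am confident the ambiguity is real, though unsure how much it would inflate uptake. Add confocal stacks of intact parallel monolayers at each time point, using prelabelled conidia and a host membrane marker to count those fully enclosed, with unbound conidia included in the total. Commit to intracellular processing only if that direct count also puts most conidia inside the cells.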